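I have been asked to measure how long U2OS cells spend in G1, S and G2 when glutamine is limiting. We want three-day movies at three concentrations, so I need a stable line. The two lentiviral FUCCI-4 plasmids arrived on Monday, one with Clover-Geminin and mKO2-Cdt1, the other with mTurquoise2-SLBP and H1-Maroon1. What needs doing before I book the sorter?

Sorting on Maroon is tempting because it never switches off. But stable lentiviral H1-Maroon1 can impair U2OS proliferation, so even my fully fed controls might run slow. The histone only shows mitotic condensation, and the other three colors distinguish all the phases I need.

So I will delete it before packaging. After confirming the sites on our map, I will cut the SLBP plasmid with EcoRI, gel-purify the backbone, religate and sequence the junction. Everything left oscillates, so I will put SV40-driven resistance cassettes into the MluI sites, neomycin for SLBP and hygromycin for Geminin/Cdt1. Then I can package separately, transduce with both and select.

At least 48 hours after a split, I will sort along the cycling trajectory on a Geminin versus SLBP plot. I must leave out the Geminin-low cells brightest for Cdt1 and SLBP, which are often quiescent or senescent. Cycling G1 cells have moderate levels.

The evidence against the histone is thin, and I do not know how large the effect is. I will compare my line's growth with parental cells before withdrawing any glutamine.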